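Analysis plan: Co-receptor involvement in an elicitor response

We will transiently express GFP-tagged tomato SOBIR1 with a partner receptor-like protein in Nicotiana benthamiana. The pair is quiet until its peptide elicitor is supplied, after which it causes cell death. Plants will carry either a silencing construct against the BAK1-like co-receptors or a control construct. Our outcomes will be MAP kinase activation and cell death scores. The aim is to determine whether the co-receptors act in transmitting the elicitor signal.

A response measured in a leaf reflects both how much receptor is present and how well it signals. For autoactive Arabidopsis SOBIR1 overexpressed in N. benthamiana, co-receptor silencing decreases receptor abundance as well as both of our outcomes. That finding is not established for a SOBIR1 that awaits a trigger, but a similar decrease here would confound our comparison. Abundance will therefore be analysed first.

Measurement. Receptor constructs and the expression booster P19 will each be infiltrated at an OD600 of 1, alongside an unrelated GFP-tagged membrane protein of distinguishable size. At about 40 hours, before elicitation, we will immunoprecipitate from equal total protein and blot both GFP fusions. The partner protein will be measured through a separate tag.

Interpretation. Stable or increased receptor levels will allow the usual reading of the knockdown. A decrease confined to the receptor will be called selective, with transcripts measured before any statement about stability. A decrease shared by the reference protein will point towards generally weak expression.

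Contingency. Either decrease will prompt us to try interfering BAK1 variants in unsilenced plants, as follows.

1. The receptor pair will be combined with untagged Arabidopsis BAK1 D416N, which lacks kinase activity, or C408Y, which is defective in immune signalling. Wild-type BAK1 and a neutral construct will be controls. Each construct will be at an OD600 of 0.5, with P19 at 1.
2. At two days we will elicit and immunoprecipitate SOBIR1. Its Pro-Q Diamond phosphoprotein signal will be divided by its Sypro Ruby protein signal and expressed as a percentage of that ratio without added BAK1.
3. Receptor amounts will be compared again, with inoculum adjustment as our first attempt at correcting differences.
4. Cell death scoring will start at three days.

We will infer a signalling role from this arm only if the variants reduce death and normalised phosphorylation relative to wild-type BAK1 at comparable receptor abundance.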